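**Choosing a reference for an implant**

When a control shifts the outcome in the same direction as the treatment, the gap between them understates what the treatment does.

Artificial saliva, for example, carries product extracts onto cultured mouth cells. Even a recipe containing only salts can sharply raise the inflammatory messenger IL-8 in monolayers, although viability stays normal. The cause is unknown, but the background can bury a product's effect.

Mouse genetics offers a more extreme case. Conditional knockouts carry a DNA insertion that should be silent until an enzyme removes the gene. In one Atf4 allele, the insertion spoils splicing, so control animals already lack the protein and removal seems to change nothing.

**Worked case**

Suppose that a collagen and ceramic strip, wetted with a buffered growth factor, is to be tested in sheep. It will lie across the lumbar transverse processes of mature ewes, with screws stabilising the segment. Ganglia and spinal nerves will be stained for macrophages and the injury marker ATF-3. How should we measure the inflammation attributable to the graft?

The treatment has a supposedly passive component, and a control built from it would inherit any activity it has. A buffer-wetted strip corresponds to the blank saliva or the undeleted allele. Used as the sole reference, it could shift the graft's inflammation onto the operation's account.

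The grounds for suspicion come from rats, where buffer-soaked collagen sponge recruits macrophages to ganglia and nerves, probably without contact. An accompanying rise in ATF-3 does not make these cells surgical in origin, because surgery alone produces a similar rise with less accumulation.

To find out for this strip in sheep, use three groups with identical exposure and screws: no strip, strip with buffer, and strip with growth factor. Count macrophages per area in both tissues, taking days 1, 3 and 7 as a provisional schedule. The second group minus the first estimates the wetted strip's effect, and the third minus the second estimates the factor's addition.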